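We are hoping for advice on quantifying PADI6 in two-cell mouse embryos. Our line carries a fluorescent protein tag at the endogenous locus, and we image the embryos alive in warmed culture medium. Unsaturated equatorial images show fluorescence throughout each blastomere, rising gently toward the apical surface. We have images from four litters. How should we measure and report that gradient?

A hasty verdict would wrongly dismiss your gradient as a staining artifact. False PADI6 rings arise when paraformaldehyde-fixed whole mounts sit overnight in primary antibody, or in buffer beforehand. Findings differ among labs, so anyone using fixed cells should compare immediate and postponed staining.

Your embryos are alive, so that cause is absent. Measure as usual. Subtract background, draw apical-to-basal profiles, and divide mean apical intensity by mean interior intensity, omitting nuclei. Summarize by embryo and litter, and report the tagged protein's enrichment. A gentle gradient fits the greater density of lattices apically.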